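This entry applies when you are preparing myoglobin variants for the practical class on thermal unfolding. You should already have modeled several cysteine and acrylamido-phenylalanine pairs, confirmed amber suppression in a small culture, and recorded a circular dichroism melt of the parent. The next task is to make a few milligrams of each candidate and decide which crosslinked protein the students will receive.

1. Encode no His tag, because tagging with nickel purification can generate oligomers that make good positions look unusable.
2. Capture the protein on SP Sepharose at pH 6.0 and elute with 10–500 mM NaCl. Myoglobin binds through its own positive charge.
3. Exclude truncated products when pooling, since amber suppression is incomplete.
4. Hold the pool overnight near pH 8.5, which favors staple closure.
5. Only now compare candidates with the parent by SDS-PAGE, as earlier samples may understate stapling.

This default rests on limited evidence. A parallel tagged preparation will test it.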